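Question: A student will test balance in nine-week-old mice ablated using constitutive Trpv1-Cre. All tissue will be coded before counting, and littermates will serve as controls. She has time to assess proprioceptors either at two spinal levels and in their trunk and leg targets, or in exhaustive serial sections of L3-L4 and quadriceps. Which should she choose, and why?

Model answer: Observer bias is a natural concern, but coding the tissue deals with it.

The weak point is that one marker determines which cells are removed. Markers are often shared with groups that their original validation overlooked, and greater precision does not correct this. Some Listeria strains give another serotype's PCR bands every time, and it takes an independent method to reveal them.

Here the overlooked group consists of proprioceptors that express Trpv1 as embryos. Losing them could cause a deficit that she would ascribe to absent pain sensation. They supply back muscles, and back-type neurons form roughly 10% of proprioceptors at L3-L4 but 60% at mid-thoracic levels. If half died, the counts would fall by 5% and 30% respectively.

She should choose the first design. Proprioceptors differ molecularly by muscle target, so normal quadriceps and lumbar counts cannot establish sparing. She should count parvalbumin/Runx3 neurons in T6-T9 and L3-L4 separately, innervated spindles in erector spinae and quadriceps, and VGLUT1 boutons on median column motor neurons, which this lineage contacts, against those on lateral column neurons.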